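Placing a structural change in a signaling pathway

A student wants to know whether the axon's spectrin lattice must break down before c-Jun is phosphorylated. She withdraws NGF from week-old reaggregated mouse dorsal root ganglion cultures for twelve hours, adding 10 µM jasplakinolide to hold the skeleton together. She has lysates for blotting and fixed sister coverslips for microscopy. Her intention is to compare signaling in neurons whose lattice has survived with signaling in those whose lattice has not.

Her argument depends on what the drug actually preserves. Withdrawal alone scrambles spectrin while leaving it distributed along the axon. At 10 µM, jasplakinolide keeps most regions ordered but leaves others without spectrin. Imaging only well-stained regions exaggerates the rescue, and pooling them with bare regions mistakes missing protein for disordered protein. She therefore needs two measurements.

1. Prepare vehicle and drug cultures, each with and without NGF, using equal exposure times.

2. Stain βII-spectrin and βIII-tubulin. Choose axons while viewing only tubulin, and retain any that prove to have gaps.

3. Use unbundled axons thinner than 700 nm, from about 3 mm beyond the somata to 40 µm short of the tip. Sparse evidence suggests that proximal regions are weakly periodic even in health, so verify this zone in fed controls.

4. Binarize and register the widefield channels, reduce tubulin to unbroken centerlines, and discard spectrin outside axons. Occupancy is spectrin-positive centerline length divided by total centerline length. Derive one threshold from background and confirm that shifting it preserves the group ranking. Tubulin must be continuous and focused across every gap.

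5. Bin STORM localizations lengthwise at 10 nm, autocorrelate consecutive 1,900 nm segments, and average per axon. Subtract the trough near 95 nm from the peak near 190 nm to obtain the amplitude. Declare how empty segments were treated, and test both choices.

6. Read the measures together. Reduced amplitude with normal occupancy means disassembly in place, while the reverse means preservation with patchy loss.

If gaps appear, her blots cannot be said to represent a fully intact lattice. A 1 µM dose can block c-Jun phosphorylation, but it is not known to avoid gaps, so she should titrate against both measures. The depletion is unexplained and documented in only one system at one dose, making her drug-only control the best guide to its size. These expectations do not cover other stabilizers or later, fragmenting axons.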